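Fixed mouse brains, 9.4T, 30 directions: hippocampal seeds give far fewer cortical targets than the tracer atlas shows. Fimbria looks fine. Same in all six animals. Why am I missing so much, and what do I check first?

Most of this gap is probably a limit of tractography. Tracers label sparse axons that turn and run through gray matter, where diffusion gives little guidance. A good fimbria shows that you can track a coherent bundle, but it mainly serves subcortical targets. Cortical output leaves largely from CA1 and subiculum, much of it near the angular bundle.

I would check in this order:

1. Match the comparison. Seed the atlas injection site, including the right subfield and dorsoventral level, and exclude injections that spill into cortex.
2. Track without targets and see where streamlines end. If they stop on entering gray matter, lower the cutoff (try an FOD amplitude of 0.05), remove any FA or white matter mask, and check that step size and minimum length suit a mouse.
3. If they get swept along the alveus or callosum, use probabilistic tracking with spherical deconvolution, allow about 60 degrees, and seed from the cortical targets too.
4. If orientations look noisy, check the b-value and SNR. Fixed tissue usually needs around b=3000 to 5000 because its diffusivity is much lower.

Use entorhinal cortex as a positive control and a region without tracer label as a negative one. If both rise together, you are adding noise. Rescanning one brain with 60 or more directions at about 100 microns will show whether better data help. Otherwise, restrict your claims to the major pathways.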